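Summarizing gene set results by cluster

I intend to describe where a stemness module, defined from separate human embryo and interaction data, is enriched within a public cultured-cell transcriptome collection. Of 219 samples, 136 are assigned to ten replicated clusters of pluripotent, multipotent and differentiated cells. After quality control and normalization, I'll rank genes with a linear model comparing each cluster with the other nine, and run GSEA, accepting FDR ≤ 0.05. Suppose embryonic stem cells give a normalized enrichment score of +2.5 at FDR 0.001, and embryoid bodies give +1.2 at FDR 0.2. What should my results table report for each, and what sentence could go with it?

The obvious reading is that the module is enriched in embryonic stem cells and not significantly enriched in embryoid bodies.

Circularity could undo that if the module had been derived from these same samples, but it came from separate data. The comparison also limits the wording: each score is relative to the other nine clusters, so a nonsignificant result does not mean the genes are unexpressed, and the two results are not a direct test between these clusters. Neither point changes the calls.

| Cluster | Normalized enrichment score | FDR | Call at FDR ≤ 0.05 |
|---|---|---|---|
| Embryonic stem cells | +2.5 | 0.001 | Significant positive enrichment |
| Embryoid bodies | +1.2 | 0.2 | Not significant |

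The straightforward reading holds, and you can write: "Relative to the other nine clusters, the stemness module was significantly enriched among genes more highly expressed in embryonic stem cells (NES +2.5, FDR 0.001), whereas enrichment in embryoid bodies was not significant (NES +1.2, FDR 0.2)."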